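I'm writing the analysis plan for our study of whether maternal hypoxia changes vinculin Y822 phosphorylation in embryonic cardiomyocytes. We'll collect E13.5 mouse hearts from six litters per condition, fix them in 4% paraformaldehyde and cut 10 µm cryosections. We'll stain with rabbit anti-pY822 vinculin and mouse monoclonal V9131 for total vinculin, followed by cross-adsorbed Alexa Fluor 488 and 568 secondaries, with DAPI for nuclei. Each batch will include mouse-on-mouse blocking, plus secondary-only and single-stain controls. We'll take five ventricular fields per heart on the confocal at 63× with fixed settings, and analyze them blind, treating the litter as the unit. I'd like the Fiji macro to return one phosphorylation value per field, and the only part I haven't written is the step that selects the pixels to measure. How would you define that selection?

Your ventricular fields will contain more than cardiomyocytes, and none of your three channels identifies them. At E13.5, endocardium wraps every trabecula and epicardium covers the wall, and both express vinculin. Trapped red cells, many still nucleated, can also fluoresce in both antibody channels. If hypoxia thins the myocardium or causes congestion, those cells will contribute more of each field, so the value could shift without any change in myocyte phosphorylation.

Thresholding on pY822 would add another bias, because structures that lost phosphorylation would drop out of the measurement. Thresholding on total vinculin is better, but it still admits the other cells. A stringent threshold also keeps mainly bright junctions and matrix adhesions while discarding the diffuse cytoplasmic vinculin that paraformaldehyde should largely retain. If hypoxia moves vinculin between those pools, you would be comparing different subsets of the protein. Since your question concerns the cardiomyocyte as a whole, I would keep both.

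Your controls already cover bleed-through and endogenous mouse IgG, and blinding and litter-level analysis deal with observer bias and false replication. What is missing is a way to select the right cells independently of either vinculin signal.

I would therefore add a far-red myocyte marker, such as goat anti-cardiac troponin I with compatible donkey secondaries, and define the selection from that channel alone. Have the macro smooth it lightly, apply one threshold rule fixed on blinded pilot images, and close the small gaps between myofibrils. Expand the mask just enough to include cell borders, then remove the nuclei using DAPI. Avoid filling larger holes, which would bring vessels and blood back in.

Apply that identical selection to the unsmoothed pY822 and total vinculin images, subtract each channel's background as measured in secondary-only myocardium, and return summed pY822 divided by summed vinculin. Dividing the sums avoids the unstable ratios that dim individual pixels produce. Before locking the macro, inspect blinded overlays to check that the expansion captures myocyte junctions without taking in much endocardium. I am fairly confident this will give you a sound relative index of myocyte phosphorylation, although a little signal from tightly apposed cells will remain.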